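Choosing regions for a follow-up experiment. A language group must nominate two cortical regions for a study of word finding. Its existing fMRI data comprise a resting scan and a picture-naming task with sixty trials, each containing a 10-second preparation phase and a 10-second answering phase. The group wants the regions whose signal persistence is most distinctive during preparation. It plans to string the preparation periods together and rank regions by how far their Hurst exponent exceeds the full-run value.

That ranking could select the regions most affected by editing. Joining brief task segments generally raises the exponent, sometimes by a few tenths, bringing it near that of segmented rest. A strongly engaged region may show no rise and finish last.

Base the shortlist on series that have all been cut alike. For each region, join equal, onset-aligned preparation segments in order, and do likewise for answering. Divide rest into equally short pieces, shuffle them, and match the total length.

Next, cumulatively sum each demeaned series and remove quadratic trends in windows of size s. Average the root-mean-square residual F(s) over sessions. Fit log F = H log s + c across small scales that are straight in all three conditions.

Rank regions by the size of the difference between preparation and segmented rest, counting decreases too. Use preparation minus answering to judge whether the effect is specific to that phase. Since the processing shift depends on trial timing, measure it locally. The resulting shortlist reflects short-scale structure and cannot demonstrate long-range memory during preparation.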